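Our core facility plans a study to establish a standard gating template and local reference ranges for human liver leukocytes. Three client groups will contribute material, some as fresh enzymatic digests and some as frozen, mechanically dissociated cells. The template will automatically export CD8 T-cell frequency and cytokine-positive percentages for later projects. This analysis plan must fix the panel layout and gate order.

The template will reserve a channel for CD14 and place it below the CD8 gate. After Fc blocking, the order will be viability, strict singlets, lymphocyte scatter, CD45+, CD3+CD8+, absence of CD4, CD19 and CD56, and finally CD14. An upstream CD14 dump would delete real liver CD8 T cells that produce cytokines strongly, building a donor-dependent undercount into every reference range.

Users may ask why a T cell would bear a monocyte marker. In culture, CD8 T cells pick up the protein through contact with myeloid cells. That is probably its source in liver too, although fragments acquired during digestion could add to the measured fraction. The gate order does not depend on the explanation, since the cells are T cells either way.

Because laboratories find differing amounts of this population, each group will run a few typical preparations, frozen ones included, with a CD14 fluorescence-minus-one control. We will compare both outputs with and without CD14 exclusion. The released template will export the inclusive CD8 total as its default.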